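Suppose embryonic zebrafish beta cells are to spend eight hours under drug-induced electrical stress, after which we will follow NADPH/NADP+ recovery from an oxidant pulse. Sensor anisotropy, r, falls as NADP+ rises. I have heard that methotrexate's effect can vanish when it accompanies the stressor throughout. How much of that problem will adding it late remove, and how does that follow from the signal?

Most people would co-treat and compare half-times, which misses the effect twice.

1. Settled anisotropy reflects how much NADP+ remains oxidised.
2. Assume, as is likely but unproven, that stress makes extra NADP+ through NAD kinase, which prolonged methotrexate inhibits.
3. Co-treatment then prevents the extra from forming, whereas brief treatment leaves it oxidised, lowering r.

Whatever the mechanism, late addition does reveal the lost plateau drop, although half-time stays detectably no different. Keep eight hours of stress, give methotrexate for the last hour only, and report final minus baseline r alongside half-time.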